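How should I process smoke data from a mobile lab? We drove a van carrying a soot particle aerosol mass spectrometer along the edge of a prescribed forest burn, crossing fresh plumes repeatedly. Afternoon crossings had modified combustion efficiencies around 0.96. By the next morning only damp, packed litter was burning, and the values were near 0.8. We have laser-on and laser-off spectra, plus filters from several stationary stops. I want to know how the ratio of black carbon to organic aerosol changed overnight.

Calculate black carbon (BC) from C₁⁺ through C₄⁺ only, for both afternoon and morning crossings. In smoldering smoke, C₅⁺ and larger clusters can make up about 90% of the cluster signal, probably because the laser chars organics inside the instrument. Adding every cluster could make your morning BC roughly ten times too high.

The common C₁⁺–C₅⁺ sum also fails, since C₅⁺ is the biggest part of the excess. Laser-off subtraction and better fitting cannot remove ions that the laser itself produces.

1. Fit each crossing at high resolution through C₂₅⁺, separating C₅⁺ from C₂H₄O₂⁺ at m/z 60.
2. Assign the carbon ions at m/z 12, 24, 36 and 48 to BC. Organics interfere at C₁⁺, so estimate it as C₃⁺ times your calibrant's C₁⁺/C₃⁺ ratio.
3. Compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE), with signals in nitrate-equivalent mass. CE is collection efficiency, and RIE is BC's relative ionization efficiency, calibrated on those same four ions.
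4. Divide by organic aerosol (OA) from the same laser-on periods. Laser-off OA tends to be lower and would raise the ratio.
5. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency. Morning values approaching 0.9, with strong C₅⁺, point to the artifact.
6. Analyze filters from both periods for thermal-optical elemental carbon (EC) and organic carbon (OC). Correct OC for adsorbed vapor using quartz behind Teflon. Compare four-ion and full-sum BC/OA with EC/(1.8 × OC), replacing 1.8 with your own OA/OC if you have it. Both should agree reasonably in the afternoon, but expect only the four-ion ratio to agree in the morning.

The filter check matters because the evidence is limited, supports the ratio rather than absolute BC, and does not prove charring. A single-particle soot photometer is a weaker check, as its laser may char organics too. Do not carry this cutoff unchecked to fullerene-rich soot, whose large clusters are real.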